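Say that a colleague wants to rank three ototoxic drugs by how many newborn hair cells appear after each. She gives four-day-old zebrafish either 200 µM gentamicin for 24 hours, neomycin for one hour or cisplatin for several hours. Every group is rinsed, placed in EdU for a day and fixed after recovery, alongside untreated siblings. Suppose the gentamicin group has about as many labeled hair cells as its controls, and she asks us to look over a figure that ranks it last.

The ranking is premature. After a day of gentamicin at this dose and age, experience at the bench says to expect EdU given from washout to miss part or all of the rise in labeled hair cells. Hair cells still regrow within 48 hours, so her flat result does not show failed regeneration. Whether the other two drugs share the problem is unknown, which is a reason to check the timing for each.

1. For every drug, set up treated wild types and untreated siblings, with about ten larvae per group at each fixation time.
2. Give one set 500 µM EdU for the 24 hours ending at washout, so that it covers the exposure. Give another set EdU for the 24 hours starting at washout. Keep all at 28.5°C.
3. Remove each drug with three washes, and fix some larvae immediately to count the remaining hair cells.
4. Follow each EdU pulse with 48 hours in plain medium, and fix treated larvae together with their controls.
5. Run the click reaction, then stain with HCS-1 at 1:100 and with DAPI at 2 µg/ml for 10 minutes.
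6. Count labeled hair cells in P1 to P3 through 12 slices 1 µm apart, and total hair cells in P1 to P9. Average each per neuromast within each larva.
7. For each drug, use the window that shows an excess over controls, or label across both if both do. If neither does, confirm killing, regrowth and EdU detection.
8. Calculate regrowth separately as total hair cells per neuromast 48 hours after washout minus that group's washout mean.

If she can repeat only the gentamicin arm, she should add EdU with the drug and describe those counts as hair cells from precursors labeled during exposure. For the comparison among drugs, she should redraw the figure using the checked windows, with total regrowth beside each labeled count.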